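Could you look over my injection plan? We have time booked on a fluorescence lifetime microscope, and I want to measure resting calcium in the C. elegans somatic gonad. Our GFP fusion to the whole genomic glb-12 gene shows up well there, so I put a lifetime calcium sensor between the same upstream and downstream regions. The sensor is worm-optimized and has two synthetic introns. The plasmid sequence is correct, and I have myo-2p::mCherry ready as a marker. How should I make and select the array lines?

Add the native glb-12 introns to your injection mix as short PCR fragments, each at 2–6 ng/µL. Those flanks drive somatic gonad expression only when the gene's own introns are present. Your GFP fusion contains them, but your sensor construct does not. Synthetic introns help general expression without replacing them, so you could get lines with red pharynxes and nothing to measure in the gonad. You do not need to reclone.

1. Check the map of your GFP fusion to confirm that it retains all the introns and shares your flanks. That strain will be your positive control.
2. From genomic DNA, amplify one product covering intron 1, one covering introns 2 and 3, and one covering intron 4. Purify all three.
3. Amplify the sensor cassette with both flanks, since experience with this approach comes from linear products. If you try the circular plasmid and expression is poor, switch to the linear cassette or build the introns in.
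4. Inject the cassette at 50 ng/µL, each fragment at 2–6 ng/µL, and myo-2p::mCherry at 2.5 ng/µL. Count the fragments toward total DNA if you add carrier. Make some lines without fragments too.
5. Image at least ten animals from several lines, alongside the genomic fusion and the lines without fragments. Score the somatic gonad itself, because signal elsewhere does not show success.
6. Collect lifetimes only from animals with clear expression there, as arrays are mosaic.

Include the fragments with any later construct that has these flanks and lacks the native introns, such as a calcium-insensitive control. For single-copy insertion, the introns must go inside the inserted construct.

The fragments presumably work by joining the same array as the promoter. Neither that mechanism nor the responsible intron is established, and the improvement has not been quantified, so rely on step 5 to judge your own lines.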